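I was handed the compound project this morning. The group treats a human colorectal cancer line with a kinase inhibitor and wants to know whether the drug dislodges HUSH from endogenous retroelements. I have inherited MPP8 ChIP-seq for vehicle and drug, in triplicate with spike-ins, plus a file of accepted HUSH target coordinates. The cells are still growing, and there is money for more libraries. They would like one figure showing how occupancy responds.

These reads come from any DNA crosslinked to MPP8, regardless of its partners. Some of that MPP8 belongs to HUSH, but some binds independently, particularly on LTR elements carrying TRIM28. Both can occupy one element, so my coordinate file won't separate them. I could plot a convincing, reproducible increase at places where HUSH is actually disappearing.

What I need most is TASOR, the defining subunit, under both vehicle and drug. A vehicle-only map would locate the complex without telling me how it responds. Here is my order of work.

1. I'll tag endogenous TASOR, since its antibodies are troublesome, and profile it beside MPP8 in both conditions. I'll map TRIM28 too.

2. I'll label vehicle peaks as TASOR plus MPP8 or MPP8 alone. H3K9me3 can't make that call, because many HUSH sites lack it and many MPP8-only sites have it.

3. I'll divide targets by TRIM28 occupancy, then by H3K9me3 and repeat family. LINE-1 and LTRs get separate panels so that opposite movements don't cancel.

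4. I'll compute log2(drug/vehicle) from normalized signal for each protein in each class. TASOR supplies the answer about HUSH. Wherever it drops and MPP8 climbs, I'll write that the complex is lost while independent MPP8 binding increases.

5. I'll inspect the MPP8-only peaks. A matching gain at those carrying TRIM28 would point to something outside HUSH, though it wouldn't prove that released MPP8 moved there.

6. I'll run immunoblots and a co-immunoprecipitation to distinguish faulty targeting from lost or separated subunits, and blot LINE-1 ORF1 as a functional check.

The precedent is from mouse embryonic stem cells, so I have no correction factor to borrow. If both subunits move together at our TRIM28-free sites, MPP8 will do as a proxy there. Until the new libraries arrive, my figure will say "MPP8 binding", with HUSH occupancy at TRIM28-bound sites marked unresolved.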